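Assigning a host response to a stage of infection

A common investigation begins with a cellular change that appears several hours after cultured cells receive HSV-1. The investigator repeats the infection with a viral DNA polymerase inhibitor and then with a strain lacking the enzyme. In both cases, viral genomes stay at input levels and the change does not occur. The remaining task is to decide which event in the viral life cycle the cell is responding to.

Chemical and genetic blocks agree here, but they share a weakness. Each deprives the virus of new templates and can lower total viral RNA by an order of magnitude or more. A response to abundant expression may therefore look dependent on replication.

The most useful addition is an ICP4 mutant, which cannot replicate yet makes immediate-early RNA in excess. Also include a mutant without immediate-early expression to test entry alone, and ICP0, ICP22, and ICP27 mutants to test individual regulators.

Tabulate genome amplification, viral gene classes, the response, and total viral RNA for every condition. For the last, add spike-ins to equal RNA inputs before ribosomal depletion, confirm stable rRNA, and express viral reads per million spike-in reads. Scaling by library size misleads because strains differ in host shutoff.

A single nonreplicating inducer, verified by genome qPCR and a second response assay, disproves a strict requirement. Uniformly negative results remain confounded unless some conditions match the viral RNA of inducing infections. Evidence that RNA amount itself drives such responses is only correlational, and no threshold is established.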